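The surface protein CD11b is a standard handle for sorting microglia, the brain's immune cells. In mice that develop without the actin regulator Arp2/3, some microglia lose much of it, so routine sorting risks discarding the most altered cells.

Deposits of fluorescently tagged synuclein in mouse brain pose a similar problem. A few lack the customary phosphate marker, and these often sit in dying cells, so requiring it undercounts death. Both causes are unknown, but both selections overlook badly affected cells.

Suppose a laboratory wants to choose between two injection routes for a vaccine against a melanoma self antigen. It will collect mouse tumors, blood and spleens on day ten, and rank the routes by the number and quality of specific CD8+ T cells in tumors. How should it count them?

Any count here needs a recognition signal from impaired cells, which may display it poorly. The obvious choice is a tetramer, a probe for the antigen receptor. In such tumors it can miss more cells than IFN-γ staining, probably because receptors are sparse or bind weakly. A route that delivers many impaired cells could seem to deliver few good ones.

Split tumor and blood samples between tetramer staining and five hours with 1 µg/mL peptide. Report both frequencies, treating neither as the total and never dividing to get a "functional fraction". Judge quality against spleen, using sensitivity to diluted peptide, IFN-γ per responding cell and the degranulation marker CD107a.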